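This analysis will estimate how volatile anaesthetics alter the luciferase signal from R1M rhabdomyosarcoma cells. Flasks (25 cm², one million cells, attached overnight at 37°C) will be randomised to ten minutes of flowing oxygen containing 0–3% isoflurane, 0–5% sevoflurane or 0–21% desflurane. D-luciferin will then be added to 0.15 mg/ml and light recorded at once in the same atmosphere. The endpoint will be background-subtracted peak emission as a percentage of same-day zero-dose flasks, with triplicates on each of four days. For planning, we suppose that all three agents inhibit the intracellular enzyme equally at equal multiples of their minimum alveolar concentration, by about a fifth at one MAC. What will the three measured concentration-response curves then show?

I need to put the three ranges on a common scale first. Using rough rat MAC values of 1.4% for isoflurane, 2.4% for sevoflurane and 7% for desflurane, the top doses are about 2.1, 2.1 and 3 MAC.

My first concern is that vapour displaces oxygen, which luciferase needs. The highest desflurane dose leaves 79% oxygen, against 95% or 97% for the other agents, so it might add apparent inhibition. But 79% is nearly four times the level in air, and a million cells in a monolayer consume little. The enzyme would have to remain strongly oxygen-limited at that level for this to matter. It should be close to saturation, so I expect a few percent at most, and less at one MAC.

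I also wonder whether ten minutes allows equilibration. These agents are poorly soluble in water and the flowing gas continually replenishes them, so the main delay is crossing the medium. With a shallow layer, stirred by gas flow and by adding luciferin, exposure should be reasonably near its target. Any shortfall would weaken all three responses similarly, because their diffusion rates are alike, and would not reorder them.

I therefore expect three declining curves, each passing through roughly 80% of control at its own MAC. Plotted against volume percent, isoflurane will fall most steeply, sevoflurane next and desflurane least steeply. Plotted against MAC multiples, they should essentially coincide. Assuming simple hyperbolic inhibition, my rough estimates at the top doses are 65% of control for isoflurane and sevoflurane and 55 to 60% for desflurane, which ends lowest because its range extends to more MACs.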